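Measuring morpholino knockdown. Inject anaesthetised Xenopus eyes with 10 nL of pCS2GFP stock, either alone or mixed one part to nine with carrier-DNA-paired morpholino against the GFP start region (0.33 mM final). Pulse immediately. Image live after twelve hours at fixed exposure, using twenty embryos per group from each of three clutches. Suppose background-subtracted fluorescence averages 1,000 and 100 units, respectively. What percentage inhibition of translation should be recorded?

Fluorescence reports how much mature GFP has accumulated, which depends on the amount of plasmid delivered as well as on its translation. The drop from 1,000 to 100 equals 90% inhibition only if both groups receive the same plasmid dose.

Here they do not. One group receives 10 nL of undiluted stock, while the other receives 10 nL containing one part stock in ten. If expression is roughly proportional to dose, a completely inactive morpholino would give about 100 units, exactly the value observed. Expression need not be linear: saturation at the higher dose could conceal some real inhibition, and carrier DNA could shift uptake in either direction. Neither effect can be estimated from these two groups, and additional clutches would simply reproduce the dilution.

No percentage inhibition should be recorded. The result is 90% lower fluorescence with 90% less plasmid, which provides no evidence of knockdown, although it does not prove the morpholino inactive. Repeat with the same final plasmid concentration in both groups, using a control morpholino at 0.33 mM with matched carrier DNA, and ideally a co-injected red reporter lacking the target sequence. Inhibition can then be calculated as one minus the ratio of targeted to control fluorescence.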